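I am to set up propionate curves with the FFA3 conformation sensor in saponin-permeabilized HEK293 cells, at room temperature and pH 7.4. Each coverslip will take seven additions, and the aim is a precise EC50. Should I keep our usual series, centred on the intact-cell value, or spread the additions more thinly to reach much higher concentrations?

I would be reusing a potency after altering the cells it was measured in. That causes trouble when a receptor's affinity depends on the membrane being whole, because the curve can slide beyond the chosen doses.

Prostanoid sensors can behave like that, losing five- to tenfold potency with saponin and more in fragments. There is no known explanation, and results across labs are mixed, so with one of those I would check for a shift first.

But my receptor is FFA3, whose sensor keeps its potency when these cells are permeabilized. I therefore have direct grounds for reusing the value. Stretching the range would spend additions on the plateau and leave fewer on the slope, where they determine the EC50. I'll keep the usual seven concentrations and fit the curves as normal.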